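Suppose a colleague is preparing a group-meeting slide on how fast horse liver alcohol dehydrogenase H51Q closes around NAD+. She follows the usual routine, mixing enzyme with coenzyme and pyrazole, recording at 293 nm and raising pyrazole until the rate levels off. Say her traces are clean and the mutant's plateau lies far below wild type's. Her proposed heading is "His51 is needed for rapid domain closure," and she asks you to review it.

The heading does not follow from the plateau. In this mutant, a step specific to forming the pyrazole complex is slow, making the limiting rate about 30-fold lower than with trifluoroethanol. That step may be deprotonation without the relay's help. Saturation only stops binding from being limiting, so her curves fit equally well with the delay before or after pyrazole binds.

She should add a 4–30 mM trifluoroethanol series for both proteins, varying NAD+ at matched pH and temperature. With 2 µM sites, she can follow protein fluorescence using 290–295 nm excitation and 320–340 nm emission. Each trace needs an exponential plus a linear term, with limiting rates from a ping-pong equation for trifluoroethanol and a sequential equation for pyrazole. She should then fit both step orders globally, discarding models in which a step before trapping needs very different constants for the two ligands.

She should expect most of the apparent defect to disappear. The revised slide should show both series under the heading "H51Q slows a pyrazole-specific step."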